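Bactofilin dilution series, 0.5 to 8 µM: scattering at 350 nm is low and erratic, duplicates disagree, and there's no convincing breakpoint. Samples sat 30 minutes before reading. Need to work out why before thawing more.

Most likely there's no breakpoint in that range. Bactofilins polymerize without nucleotide, often below 0.5 µM, so you're probably diluting preformed filaments and clumps that settle and pipette unevenly. Dust or bubbles could add noise to the weak signal.

Use your leftovers to check. Read one, mix gently and reread: a jump suggests settling. If buffer alone is erratic, filter and degas it. Then spin the lowest and highest samples at 100,000 g for 30 minutes and run total, supernatant and pellet on a gel. Pellets in both suggest assembly throughout (EM will exclude aggregates), while low totals suggest losses to the tubes.

Next time, use low-binding tubes, mix before every transfer, equilibrate overnight and measure the supernatants from about 0.05 to 2 µM by western blot.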